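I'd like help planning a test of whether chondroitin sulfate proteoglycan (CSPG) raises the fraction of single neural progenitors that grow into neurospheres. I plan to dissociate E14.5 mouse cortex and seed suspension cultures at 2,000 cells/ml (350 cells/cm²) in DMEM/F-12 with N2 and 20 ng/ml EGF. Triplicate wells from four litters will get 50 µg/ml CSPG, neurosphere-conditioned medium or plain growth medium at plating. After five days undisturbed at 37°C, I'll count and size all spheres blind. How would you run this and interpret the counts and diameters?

Let's start with what a sphere represents. We want one founder per sphere, so merging is our first worry, especially as CSPG can alter adhesion. To fake a substantial effect, it would have to change how a sizeable share of spheres form. At 350 cells/cm², cells average roughly half a millimetre apart, and with flat, undisturbed wells, merging should be minor. We'll strain the suspension and confirm single cells at plating.

Next, faster growth could push more clusters over our size cutoff without adding founders. That matters if many sit near the cutoff, and sizing everything, including small clusters, lets us see whether they do.

So we run it as planned, using low-attachment plates, one suspension per litter across all arms, matched vehicle, and fresh N2 and EGF in the conditioned medium. We fix a cutoff beforehand, say 40 µm, divide spheres by viable cells seeded, and compare within litters. Conditioned medium should beat plain medium. If CSPG raises total counts, more progenitors are forming spheres, through survival or entry into division. Larger diameters with unchanged totals mean better growth per founder, and increases in both support both effects. Claiming self-renewal would additionally require passaging.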